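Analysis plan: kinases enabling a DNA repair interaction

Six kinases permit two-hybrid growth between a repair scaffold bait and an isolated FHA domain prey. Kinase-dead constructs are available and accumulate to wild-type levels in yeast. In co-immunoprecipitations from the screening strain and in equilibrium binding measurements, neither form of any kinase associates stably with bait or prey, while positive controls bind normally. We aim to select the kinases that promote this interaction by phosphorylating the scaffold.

Step 1. We will compare each active kinase with its dead mutant on selective plates and shortlist those that lose growth on inactivation. Independent transformants will be spotted at equal density, with empty-prey and no-kinase controls and a nonselective plate for viability. Irreproducible and prey-independent hits will be removed.

This filter misleads when a kinase holds the two partners together, since the resulting growth can continue without catalysis and hide real phosphorylation. Our kinases bind neither partner stably, so we have no reason to expect such a bridge and will use the ordinary filter. Any hit growing equally well with its dead mutant will be set aside, and its construct and background growth checked.

Step 2. The existing association measurements will serve as our test of prey binding and need not be repeated.

Step 3. For shortlisted hits, we will express the scaffold in human cells with active kinase, dead kinase or empty plasmid, confirming comparable expression by immunoblot. We will immunoprecipitate the scaffold and normalize its phosphoprotein stain to its total protein signal. This confirmation is needed because dependence on activity in yeast does not identify the substrate.

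Step 4. Equivalent lysates will be incubated with immobilized recombinant FHA domain, and retained scaffold will be expressed as a fraction of input.

Step 5. A kinase will proceed if its active form raises both measurements above both controls, beyond the variation among independent transfections. Negative findings will read "not detected", as bulk staining may miss an individual site.

Step 6. We will titrate active and dead forms of the successful kinases in a DNA repair reporter assay.

Conclusions will be limited to naming candidates. Site assignment will await a non-phosphorylatable scaffold, claims of direct action will await reactions with purified proteins, and a physiological role will await perturbation of the endogenous kinase.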